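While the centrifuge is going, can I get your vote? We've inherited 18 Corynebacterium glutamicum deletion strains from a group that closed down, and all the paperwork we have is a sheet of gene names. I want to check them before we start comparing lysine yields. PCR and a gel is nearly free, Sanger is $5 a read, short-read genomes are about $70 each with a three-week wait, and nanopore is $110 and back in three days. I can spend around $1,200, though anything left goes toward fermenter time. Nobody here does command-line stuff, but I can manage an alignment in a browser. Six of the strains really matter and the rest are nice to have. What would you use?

I'd run PCR on all 18, then send the six important strains for nanopore, along with the parent you'll compare them against. That's $770 for genomes, perhaps $200 for primers and $60 for Sanger reads on the other twelve, leaving about $170 for the fermenter.

The genomes are worth it because you don't know these strains' history. PCR can confirm a deletion, but an undocumented change in lysC, hom or pyc could affect lysine yield more than the deleted gene does. Choose a service that returns an assembled, annotated genome, ask for roughly 50-fold coverage, and check whether extraction is included. If you do it yourself, include a generous lysozyme step, since Corynebacterium is hard to lyse.

Do the PCR first so you don't pay to sequence a mislabelled tube. Streak each strain to single colonies and use primers about 200 to 300 bases either side of the gene, with the parent alongside. A deletion gives a shorter band. If you get none, move the primers outward and lengthen the extension, as there may be a larger deletion or a cassette. Make your freezer stock and sequencing DNA from the same checked colony.

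When the assemblies arrive, use browser BLAST to compare each deletion site and those three genes with the parent, and search the annotation for leftover sacB or kanamycin resistance. Check each deletion's ends against the current annotation on both strands. If it clips a neighbouring gene or its promoter, a yield change could come from either gene, and you'd need a narrower deletion or complementation to tell which. If no parent came with the collection, start with the ATCC 13032 reference and let the results guide your choice of control. Confirm any surprising single-base change with a $5 Sanger read, especially in a homopolymer.

Short reads would save $280 on seven genomes and are excellent for point mutations, so they're the better buy if you can wait three weeks and the provider includes a variant report. The other twelve strains can go ahead on PCR plus one Sanger read of the cleaned product to map the deletion's ends (two if there's a cassette), and you can get a genome for any that gives an interesting yield.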